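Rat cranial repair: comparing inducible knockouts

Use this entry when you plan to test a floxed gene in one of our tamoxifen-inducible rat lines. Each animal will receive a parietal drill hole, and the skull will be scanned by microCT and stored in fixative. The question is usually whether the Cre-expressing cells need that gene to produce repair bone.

1. Compare labeling in injured reporter rats, dosed on your schedule, with new bone in controls. The driver may miss a productive surface, and mouse proportions may not transfer.
2. If it misses one, or you cannot check, trace outer, leading-edge and dural new bone separately on central sections. In small mouse defects, most new bone is dural, and pooled microCT can overlook losses elsewhere.
3. Include growth on both faces of the old bone, because measuring only the hole excludes it.
4. Compare genotypes within the targeted sites before reporting no effect.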